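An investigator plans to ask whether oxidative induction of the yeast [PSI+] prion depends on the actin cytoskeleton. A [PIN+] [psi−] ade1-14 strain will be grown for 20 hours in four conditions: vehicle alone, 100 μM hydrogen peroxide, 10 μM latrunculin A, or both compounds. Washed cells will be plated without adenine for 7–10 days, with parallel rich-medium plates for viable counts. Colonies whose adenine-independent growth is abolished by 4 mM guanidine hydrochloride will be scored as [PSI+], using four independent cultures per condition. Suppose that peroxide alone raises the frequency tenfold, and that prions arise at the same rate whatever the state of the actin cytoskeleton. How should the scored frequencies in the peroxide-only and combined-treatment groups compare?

The scored frequency reflects both how often [PSI+] arises and whether it survives until plating. Formation is stipulated to be independent of actin, so a difference would require latrunculin A to affect the retention or recovery of prion-containing cells.

Prolonged actin disruption can destabilise [PSI+], which raises the possibility that curing could resemble blocked formation. However, that loss is partial and is associated with substantially higher doses, in the range of many tens to hundreds of micromolar. A dose of 10 μM is mild for yeast. Even halving the scored frequency would require about half of the new prion lineages to lose all their seeds within 20 hours, which is unlikely while Hsp104 continues to multiply those seeds. The drug is also reversible and is washed out, so it is absent during the 7–10 days of colony growth.

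Any general loss of viability is accounted for by the rich-medium counts, and the guanidine test excludes adenine-independent colonies caused by suppressor mutations in both groups.

The peroxide-only and combined-treatment groups should therefore give similar [PSI+] frequencies per viable cell, within the variation among the four cultures. Both should be roughly tenfold above vehicle, with latrunculin A alone remaining near the vehicle level.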